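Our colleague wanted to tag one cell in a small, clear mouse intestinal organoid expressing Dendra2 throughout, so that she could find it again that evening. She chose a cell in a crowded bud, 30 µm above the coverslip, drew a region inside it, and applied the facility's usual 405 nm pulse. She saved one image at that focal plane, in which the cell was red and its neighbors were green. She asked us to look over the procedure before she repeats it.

The saved image cannot show that only one cell was tagged. Violet light also converts Dendra2 on its way into and out of focus, so any extra red cells would mostly lie in planes she did not record. She should collect a z-stack and view it from the side. Reducing the power would not remove the cone.

For the repeat, we recommend primed conversion on the same microscope, with no extra optics. She should fit an objective near NA 1.30 and keep the bud close to the glass. She should then illuminate a 4–5 µm circle within the cell with 473 nm and 635 nm light at once, delivering 2–4 µW and 1–2 mW respectively. The fastest scan, around 2 µs per pixel, keeps the zone tightest. Short bouts totaling up to a minute usually make a sensible start, with 559 nm checks between them.

Because conversion requires both beams, it should span only about 4–8 µm vertically. Support comes from gels and example zebrafish neurons, so she must verify selectivity and cell health in spare organoids.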